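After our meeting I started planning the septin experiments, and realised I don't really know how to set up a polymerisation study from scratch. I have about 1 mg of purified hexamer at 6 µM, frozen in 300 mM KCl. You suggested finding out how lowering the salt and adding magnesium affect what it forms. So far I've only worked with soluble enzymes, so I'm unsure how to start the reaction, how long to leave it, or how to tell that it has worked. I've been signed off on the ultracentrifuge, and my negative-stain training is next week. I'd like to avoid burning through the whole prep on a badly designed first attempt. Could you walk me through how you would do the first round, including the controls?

Start assembly by diluting the salt, then measure it by pelleting and confirm filaments by EM. Assuming a hexamer of roughly 300 kDa, this round uses about 110 µg.

1. Thaw about 70 µL on ice and clear it at 100,000 × g for 15 minutes at 4 °C. If the prep is in one tube, aliquot and snap-freeze the rest.
2. Plan six reactions: 50, 150 and 300 mM final KCl, each with and without 2 mM MgCl₂, in 20 mM HEPES pH 7.5 and 1 mM DTT. The 300 mM pair are your unassembled controls.
3. Add 10 µL protein to 50 µL buffer, giving 1 µM. The protein itself contributes 50 mM KCl.
4. Leave for two hours at room temperature, then save 10 µL as the total.
5. Spin at 100,000 × g for 30 minutes at the same temperature. Mark the tubes' outer sides, as pellets may be invisible.
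6. Resuspend each pellet in 50 µL and run equal volumes of total, supernatant and pellet on SDS-PAGE.

Success means more pellet at low salt, with the controls staying soluble. Aggregates also pellet, so bring fresh high-salt and low-salt reactions to your training. If little assembles, dialyse 30 µL of stock overnight into 50 mM KCl buffer, which keeps the protein concentrated.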